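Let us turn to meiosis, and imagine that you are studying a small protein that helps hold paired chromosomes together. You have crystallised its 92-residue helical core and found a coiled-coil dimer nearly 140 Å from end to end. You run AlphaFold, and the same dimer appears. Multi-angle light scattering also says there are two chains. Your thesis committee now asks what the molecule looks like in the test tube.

Take two pipe cleaners and bend each double. You have changed the shape without changing the weight. Helices can do likewise at little energetic cost, fooling both crystallography and AlphaFold. So collect small-angle X-ray scattering straight off a size-exclusion column. Your longest pair distance gives length. Plot ln[qI(q)] against q², staying below qRc of about 1.3, and the slope is −Rc²/2, giving the cross-sectional radius. Expect roughly 8–9 Å for two helices. If you find 10–14 Å and a length near 70 Å, suspect two hairpins making four.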